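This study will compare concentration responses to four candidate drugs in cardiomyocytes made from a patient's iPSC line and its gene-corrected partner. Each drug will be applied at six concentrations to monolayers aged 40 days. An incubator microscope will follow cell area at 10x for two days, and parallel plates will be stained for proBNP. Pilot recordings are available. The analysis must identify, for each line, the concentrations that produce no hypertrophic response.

**Primary endpoint.** NPPA and NPPB expression will be measured by qPCR at every nontoxic concentration in both lines, following 24 serum-free hours of exposure. Area tracking and proBNP staining may stay at baseline through a two- to fivefold transcript rise, which would place the apparent no-response concentration too high.

**Validity.** Each of five differentiations per line will include vehicle, endothelin-1 and, for moderate activity, 10 nM bryostatin-1. Both stimuli must raise transcripts. Enlargement is not required, as even endothelin-1 may produce none.

**Estimation.** We define ΔCq as target Cq less the mean of ACTB and 18S. Induction is 2^−(ΔCq dose − ΔCq matched vehicle). Technical replicates will be averaged, leaving differentiation as the statistical unit.

**Classification.** A concentration qualifies as inactive only when both genes' upper confidence bounds are under a margin set from that line's vehicle variability. Our placeholder, 1.5-fold, is unvalidated. Inconclusive concentrations will be repeated.

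**Secondary endpoints.** Little is known about imaging sensitivity across genotypes, so we will assess it with bryostatin-1 in each line. Any claim of growth will require direct size evidence.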